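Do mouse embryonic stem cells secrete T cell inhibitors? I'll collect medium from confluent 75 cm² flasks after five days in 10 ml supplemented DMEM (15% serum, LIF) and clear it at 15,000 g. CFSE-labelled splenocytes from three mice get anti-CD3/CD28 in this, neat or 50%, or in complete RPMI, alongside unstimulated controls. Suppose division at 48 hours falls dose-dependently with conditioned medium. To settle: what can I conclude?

If I announced a secreted inhibitor and turned out to be wrong, where would the mistake have entered? My unstimulated cells would have stayed bright, my RPMI controls would have divided, and all three mice would have agreed. None of that tests what five days with stem cells did to the medium.

These cells are highly glycolytic and normally need feeding daily. Ten millilitres of high-glucose DMEM holds about 250 μmol of glucose, which tens of millions of cells could largely consume in a few days. I would expect depleted glucose and glutamine, acidity, and lactate at roughly tens of millimolar, along with material from dying cells. Spinning corrects none of this. Activated T cells are sensitive to these conditions, so neat medium could easily stop division. Mixing it equally with fresh medium restores some nutrients and halves the waste, producing exactly the dose dependence I hoped for.

I also wonder about comparing DMEM, 15% serum and LIF with RPMI. That mismatch could shift proliferation, but T cells generally grow in supplemented DMEM, so exhaustion is much the larger concern.

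I can therefore conclude only that this spent medium reduces division, most likely through depletion and waste, and secretion remains untested. I would collect for 24 hours from healthy subconfluent cultures, check pH, glucose and lactate, and exchange the high-molecular-weight fraction into fresh RPMI. Suppression that survives this, and is absent from identically processed cell-free and fibroblast media, would support a released inhibitor. Small inhibitors would need testing against nutrient-, lactate- and pH-matched medium.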